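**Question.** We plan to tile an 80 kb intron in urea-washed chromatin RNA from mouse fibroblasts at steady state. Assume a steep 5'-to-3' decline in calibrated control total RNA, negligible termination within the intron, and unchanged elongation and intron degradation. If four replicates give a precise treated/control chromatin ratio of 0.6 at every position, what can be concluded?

**Model answer.** A missing slope can arise when a measurement adds components with opposite gradients. Chromatin may retain excised introns, whose 3'-weighted signal could offset 5'-weighted nascent RNA. Faster splicing would then lower all positions equally, imitating reduced initiation.

Cancellation, however, requires degradation to be no faster than elongation. The steep decline in total RNA, in keeping with the usual decline along long mammalian introns, shows that degradation is considerably faster here. Total RNA already includes every excised intron, so even complete retention could not flatten the chromatin profile.

A splicing change would add or subtract a constant amount along this sloping profile and so tilt the ratio. The flat ratio therefore supports the ordinary conclusion that productive initiation has fallen by about 40%, with no detectable change in splicing.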